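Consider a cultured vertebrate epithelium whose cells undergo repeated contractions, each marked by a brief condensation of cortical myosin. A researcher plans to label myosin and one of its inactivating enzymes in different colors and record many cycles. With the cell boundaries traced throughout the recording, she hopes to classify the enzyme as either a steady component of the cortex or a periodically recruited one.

A quick verdict of "steady," drawn from one average per cell, could misclassify an enzyme that is recruited in every cycle. Myosin phosphatase in fly follicle cells illustrates the danger: it oscillates where basal myosin concentrates, although its mean over that surface is almost unchanging. In a vertebrate epithelium, this is a possibility to check before classifying anything.

The check requires two spatial scales. Select a small region on the myosin condensation, following it if it travels, and measure both labels there and over the cell's entire imaged surface. Remove the bleaching trend and express each trace relative to its mean. The first autocorrelation peak away from zero gives the period. The offset τ that maximizes corr[myosin(t), enzyme(t + τ)] gives the delay, positive for a lagging enzyme.

A credible oscillation should survive modest changes in region size and exceed any fluctuation of an inert fluorophore measured identically. Classify the enzyme as periodically recruited if the local trace passes these tests, and reserve "steady" for one that shows no cycle at either scale.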